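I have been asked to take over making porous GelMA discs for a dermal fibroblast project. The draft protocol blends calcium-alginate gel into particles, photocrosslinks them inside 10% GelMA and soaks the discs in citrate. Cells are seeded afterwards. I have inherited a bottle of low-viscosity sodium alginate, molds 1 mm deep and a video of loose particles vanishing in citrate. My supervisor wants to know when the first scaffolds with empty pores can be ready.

Particles vanish like that because citrate takes their calcium and the chains disperse into open liquid. Inside my discs, those chains must also cross the GelMA network, which probably holds long ones back. Even low-viscosity alginate can be around 170 kDa, and that can stay trapped after two days.

So my first job is to shorten it, aiming for about 16 kDa. I will stir a covered 20 mg/mL aqueous solution at 80 °C for three days, dialyze against water with 3.5 kDa tubing to keep the short chains, and freeze-dry. Only then will I make particles and cast. The discs get 48 hours at 37 °C in 55 mM sodium citrate in PBS, followed by rinsing. Drying 20 g takes 8–10 days, so I will make less.

I should not promise a date before a pilot. Evidence for clearance is qualitative, and other labs report mixed results. I will image discs containing fluorescein-labeled alginate, heated and unheated, before and after leaching. If the heated version still glows centrally, I will leach longer and check its chain length.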